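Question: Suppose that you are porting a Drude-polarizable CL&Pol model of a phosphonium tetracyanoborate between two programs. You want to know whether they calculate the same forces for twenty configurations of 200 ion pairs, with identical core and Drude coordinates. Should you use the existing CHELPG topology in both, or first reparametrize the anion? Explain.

Model answer: Charges fitted to an exterior potential are poorly determined for buried atoms, and induced dipoles probably magnify their errors. In this liquid, CHELPG charges can make anions aggregate and slow diffusion roughly four- to sevenfold. Predicting transport therefore requires atomic dipole moment corrected Hirshfeld charges, with only cation–anion Lennard-Jones interactions scaled.

Such errors mislead when the model is taken to represent the real liquid. Here it is compared only with itself. Both programs receive the same charges and coordinates, so they should return the same forces, however unrealistic those are.

Use the existing topology. Match the units, cutoffs, damping and electrostatic settings, and compare forces particle by particle within numerical tolerance.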